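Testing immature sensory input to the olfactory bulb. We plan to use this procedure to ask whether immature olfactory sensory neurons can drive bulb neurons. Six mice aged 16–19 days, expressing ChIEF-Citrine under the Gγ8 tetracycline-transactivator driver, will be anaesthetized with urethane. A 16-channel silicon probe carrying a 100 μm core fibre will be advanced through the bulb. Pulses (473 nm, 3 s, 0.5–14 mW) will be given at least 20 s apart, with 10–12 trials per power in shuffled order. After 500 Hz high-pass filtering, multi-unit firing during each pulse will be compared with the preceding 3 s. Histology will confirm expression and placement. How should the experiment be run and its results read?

Light can affect a recording without acting through ChIEF. Photoelectric artefacts on silicon probes consist mainly of slow shifts and sharp transients at light onset and offset. High-pass filtering removes the former, and excluding a few milliseconds at each edge removes the latter. Neither should imitate spikes sustained over three seconds.

Heating deserves more attention. At 14 mW, irradiance at the tip is about 1.8 W/mm², and local warming could reach roughly one to a few degrees, enough to shift firing in either direction. At 0.5–1 mW, warming should be only around a tenth or two of a degree, while irradiance near the tip still comfortably activates ChIEF. Heating could therefore distort the highest powers but is unlikely to explain a prompt, substantial increase at low powers. The 20 s interval allows cooling.

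Some labelled neurons may also be entering maturity. Gγ8 expression is concentrated in immature cells, so this transitional fraction should be a minority, which olfactory marker protein staining of the epithelium can confirm.

The experiment can proceed, with the fibre illuminating the glomerular layer, depth logged at each site, and opsin-negative littermates given the same power series to establish where light alone matters. The likeliest result is a rapid, power-dependent rise in firing in glomerular and deeper layers. Present at low powers and absent in littermates, this indicates that immature sensory neurons can drive bulb neurons, although not necessarily monosynaptically. Slow changes confined to the highest powers should not be counted as input.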